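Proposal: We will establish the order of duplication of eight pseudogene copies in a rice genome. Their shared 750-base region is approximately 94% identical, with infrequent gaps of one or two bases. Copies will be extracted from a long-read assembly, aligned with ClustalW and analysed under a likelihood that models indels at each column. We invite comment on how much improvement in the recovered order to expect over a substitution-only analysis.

Review: The anticipated improvement assumes that an intermediate result is correct. Wherever a later calculation cannot revise an earlier one, systematic errors are passed along as facts, and added realism downstream may simply give them more weight.

The intermediate here is the assignment of bases to columns. ClustalW favours compact alignments in which unrelated bases sometimes sit together. Allowed only one insertion per column, the model has to account for them through a mistaken line of descent. The proposal thus risks overstating its accuracy and naming the wrong copies as the latest duplicates.

I would expect no improvement in order, and possibly a loss of a few percent in the chance of a correct tree, although so small a difference is poorly established. Neither 94% identity nor infrequent gaps should reassure the authors, since both statistics can stay almost unchanged while misalignment removes the whole gain. Please infer duplication order with gaps treated as missing. If relative branch lengths are also wanted, make that a separate aim, for which the indel model may still be the better choice.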